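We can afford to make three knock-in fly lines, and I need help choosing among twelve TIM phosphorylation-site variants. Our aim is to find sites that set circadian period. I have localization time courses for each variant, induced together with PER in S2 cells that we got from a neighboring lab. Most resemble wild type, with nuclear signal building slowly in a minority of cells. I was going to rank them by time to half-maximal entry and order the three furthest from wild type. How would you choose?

Hold the order until you know what limits entry in those cells. Importin α1 binds TIM and imports it together with PER, and some S2 sublines appear to lack enough. Your weak wild-type entry fits that possibility. A shared bottleneck could compress real differences and leave you ranking noise. The supporting evidence is modest, so begin with a pilot.

1. Immunoblot the cells for importin α1. Compare wild-type PER and TIM plus importin α1 against the same pair plus empty vector. If entry starts sooner or reaches more cells, capacity is limiting.
2. In that case, repeat the panel with inducible PER, inducible TIM and a constant amount of constitutive importin plasmid. Use the full-length protein, since removing the importin-β-binding domain impairs import despite tighter TIM binding. Run unsupplemented partners too, because excess could mask mild defects.
3. Set up controls with added importin. Expect PER by itself to remain cytoplasmic and TIM by itself to look uniform in as many as half the cells. Disabling TIM's nuclear localization signal should keep both partners out.
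4. Roughly two days after transfection, give 30 minutes at 37°C. Fix hourly from zero to four hours, then at six and eight, so that you catch early entry.
5. Score 100 or more cells per condition on coded slides, recording nuclear and uniform cells separately. Use the same subline throughout.
6. If you switch to a subline that imports efficiently, you may not need the supplement. Verify dependence there by knocking down importin α1, which should leave PER and TIM cytoplasmic and CLOCK nuclear.

Choose the variants whose onset or plateau differs reproducibly from matched wild type, and consider any whose defect repeats only without the supplement. Treat them as candidates. Phosphorylation does regulate entry, but importin supply seems not to limit period in flies, so measure both behavior and entry in pacemaker neurons once the lines arrive.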